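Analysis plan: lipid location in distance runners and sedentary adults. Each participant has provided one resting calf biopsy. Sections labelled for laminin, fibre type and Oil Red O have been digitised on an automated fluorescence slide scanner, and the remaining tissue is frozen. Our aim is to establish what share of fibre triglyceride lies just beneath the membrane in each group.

A quick reading of these scans could overstate the peripheral share in both groups. Oil Red O can miss half the droplets or more and may stain membrane lipids near the edge. Automation repeats that bias on every slide, and we cannot assume it cancels between groups.

Our regional conclusions will therefore rest on new sections stained with BODIPY 493/503. After fixation and labelling for laminin and fibre type, we will stain for 20 minutes in darkness, mounting both groups together. We will image within a day, exciting at 488 nm and reporting the emission window.

Starting with at least 13 fibres per type per biopsy, we will apply uniform thresholds and calculate peripheral share as 100 × stained area in the band / total stained area in the fibre, for both 2 and 5 µm bands.

Support for BODIPY comes from limited work in lean men, so we will compare the dyes on adjacent sections and seek electron microscopy where they disagree. Any unconfirmed scans will be described only as staining distributions.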